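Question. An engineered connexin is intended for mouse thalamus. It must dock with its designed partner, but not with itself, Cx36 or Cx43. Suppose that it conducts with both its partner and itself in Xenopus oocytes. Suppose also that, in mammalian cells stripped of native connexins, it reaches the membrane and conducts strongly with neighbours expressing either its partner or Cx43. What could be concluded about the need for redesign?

Model answer. Part of the case against this protein comes from a host in which it will never be used, and such evidence may not transfer. For reasons unknown, an engineered connexin can self-couple in oocytes but show no detectable self-coupling in mammalian cells. That could be true here.

However, the discrepancy causes a wrongful rejection only when the rejection depends on the oocyte result. This variant also couples to Cx43, and does so in mammalian cells. It would fail the specification even if its self-coupling vanished entirely.

The usual decision therefore stands, and resolving the oocyte finding first could not change it. The variant should be redesigned to remove Cx43 docking while preserving docking with its partner.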